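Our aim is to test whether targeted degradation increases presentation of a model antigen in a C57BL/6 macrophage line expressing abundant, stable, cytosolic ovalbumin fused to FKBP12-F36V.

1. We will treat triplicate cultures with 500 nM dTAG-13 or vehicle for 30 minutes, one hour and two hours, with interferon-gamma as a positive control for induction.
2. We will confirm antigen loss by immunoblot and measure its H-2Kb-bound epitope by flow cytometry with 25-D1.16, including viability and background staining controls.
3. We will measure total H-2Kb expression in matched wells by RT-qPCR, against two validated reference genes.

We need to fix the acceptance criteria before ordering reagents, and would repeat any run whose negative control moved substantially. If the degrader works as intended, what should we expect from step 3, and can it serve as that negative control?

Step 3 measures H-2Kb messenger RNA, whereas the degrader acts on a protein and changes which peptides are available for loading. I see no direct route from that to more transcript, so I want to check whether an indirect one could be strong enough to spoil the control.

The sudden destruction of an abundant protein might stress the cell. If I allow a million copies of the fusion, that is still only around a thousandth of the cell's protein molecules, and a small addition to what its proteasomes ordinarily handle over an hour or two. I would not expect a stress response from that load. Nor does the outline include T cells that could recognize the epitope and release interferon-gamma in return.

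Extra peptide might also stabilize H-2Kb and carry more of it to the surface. Could that make a successful run fail its own negative control? It could if step 3 stained total surface H-2Kb with an antibody. Class I molecules need peptide to leave the endoplasmic reticulum efficiently, so a burst of a strong binder from an abundant antigen might raise that total. But step 3 is RT-qPCR. Loading, export and stabilization all happen after translation, and none of them requires more messenger RNA.

I therefore expect the transcript to stay essentially flat while ovalbumin falls and 25-D1.16 staining rises. Step 3 can serve as the negative control for transcriptional induction of H-2Kb, though it says nothing about the amount of surface protein. I would accept a mean within about 1.5-fold of time-matched vehicle in either direction, which allows for ordinary qPCR scatter, and repeat runs outside that range. The interferon-gamma wells should get an overnight exposure, since two hours may be too short for a clear rise in this transcript. Otherwise, go ahead as planned.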